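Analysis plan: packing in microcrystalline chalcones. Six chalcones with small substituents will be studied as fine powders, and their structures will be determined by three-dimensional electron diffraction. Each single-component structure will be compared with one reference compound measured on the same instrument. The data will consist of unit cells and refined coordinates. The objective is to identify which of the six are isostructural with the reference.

The customary test accepts one default packing match, which may cover only part of a structure. XPac can assign 3-D similarity from alternate molecules, while Mercury's 15 molecules, if very elongated, can all match within a double layer that stacks differently. Both programs compare coordinates, so electron diffraction structures are subject to the same limitation.

Each candidate will therefore undergo two inspected comparisons. XPac will be run at default settings on corresponding core atoms, and any 3-D match examined for omitted molecules. Mercury's Crystal Packing Similarity tool will overlay 20 molecules, allowing molecular differences, at tolerances of 20% and 20°. Clusters confined to a double layer will be enlarged to 30 and viewed again.

This pairing is workable for chalcones, although it has not been shown to reduce false matches, and neither size is guaranteed to suffice.

Clear differences will restrict our claim to the common layer or subset. Where XPac omits nothing and a complete overlay visibly holds beyond a double layer, we will declare isostructurality, listing atoms, tolerances, number matched and root-mean-square deviation.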